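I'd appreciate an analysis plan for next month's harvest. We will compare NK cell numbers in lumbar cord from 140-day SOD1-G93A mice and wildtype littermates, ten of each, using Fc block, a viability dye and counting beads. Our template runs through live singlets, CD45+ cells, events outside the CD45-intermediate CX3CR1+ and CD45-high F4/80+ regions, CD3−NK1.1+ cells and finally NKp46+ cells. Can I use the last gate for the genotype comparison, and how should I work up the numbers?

Yes, use it as it stands. The time to worry is when CD45+CD3−NK1.1+ events are counted directly. With one panel at least, symptomatic SOD1-G93A cord contains NK1.1-stained microglia and other myeloid cells at higher frequency than wildtype cord. Experience varies among labs, so anyone using that short gate should backgate it in their own tissue.

Your template already removes both myeloid populations, does so without a CD11b cut that would lose mature NK cells, and requires NKp46. There is nothing further to subtract, and the routine workup applies.

1. Perfuse the mice, take the same lumbar segments from each, and weigh the tissue. Process both genotypes together so that day-to-day differences in recovery affect them equally.

2. Prepare and stain all suspensions identically, recording the fraction of each that goes into the tube.

3. Set compensation with single-stain controls. Place the boundaries using your normal fluorescence-minus-one tubes, with spleen to show where NK cells fall.

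4. Add a known number of beads after the last wash and mix well. Acquire as much of each tube as you can, because spinal NK cells are scarce.

5. Apply the template to every file with the genotypes hidden.

6. Calculate cells per tube as final-gate events × beads added ÷ beads acquired. Divide by the fraction of suspension stained to get cells recovered per lumbar cord, and then by tissue weight if you want cells per milligram.

7. Report the percentage of CD45+ cells as well, remembering that it also moves when other leukocytes change in number.

8. Treat each mouse as one observation, plot all the animals, and give the difference between genotypes with its confidence interval.

Keep the template unchanged and report its final gate as NK cells.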